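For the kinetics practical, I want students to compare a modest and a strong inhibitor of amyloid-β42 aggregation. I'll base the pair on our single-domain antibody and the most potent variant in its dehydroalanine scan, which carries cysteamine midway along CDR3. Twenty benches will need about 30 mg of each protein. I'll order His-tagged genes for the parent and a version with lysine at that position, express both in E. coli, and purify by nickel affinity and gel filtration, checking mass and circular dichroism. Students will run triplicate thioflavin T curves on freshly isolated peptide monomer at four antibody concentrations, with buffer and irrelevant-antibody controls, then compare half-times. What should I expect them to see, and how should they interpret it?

I am assuming that lysine will reproduce the potent variant, but I have never tested that protein. Cysteamine addition to dehydroalanine gives thialysine, with a sulfur in the side chain, slightly different geometry and a less basic amine. The addition can also produce both D and L configurations, whereas E. coli will supply only L-lysine. If the improvement comes from positive charge, lysine should preserve it. If it comes from a D residue reshaping CDR3, my strong inhibitor could behave much like the parent. The scan hit alone cannot tell me which applies, and I consider the risk substantial.

Neither quality check would warn me. Mass confirms the substitution and circular dichroism confirms the overall fold, but both could look perfect with the extra potency gone. Students seeing similar curves would then be unable to tell an ineffective substitution from an assay too noisy to resolve the pair.

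The rest worries me less. Fresh monomer limits accidental seeding, triplicates reveal pipetting scatter, and the irrelevant antibody should expose general effects of added protein. I expect sigmoidal curves, with the parent lengthening the half-time as its concentration rises. Students can read that delay as inhibition, although half-times alone will not identify the affected step, and a lower plateau could reflect altered dye binding as well as fewer fibrils.

Before making 30 mg of each, I'll prepare a small batch and compare the parent, the lysine version and the authentic cysteamine variant on one plate under class conditions. If lysine approaches the cysteamine variant's delay, I'll scale up and teach the modest and strong pair. If only the cysteamine variant outperforms the parent, I'll build the practical around the parent's concentration series and give students my pilot curves for the strong inhibitor.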